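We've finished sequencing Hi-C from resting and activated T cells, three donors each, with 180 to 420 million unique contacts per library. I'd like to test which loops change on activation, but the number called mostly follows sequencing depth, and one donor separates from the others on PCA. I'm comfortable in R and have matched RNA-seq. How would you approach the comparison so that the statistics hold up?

I'd test contact counts at one shared set of loops, using a paired model in edgeR. Comparing separate loop lists mostly measures detection power, as you've seen.

1. Check the odd donor first. Compare cis fraction, duplication, distance decay and processing batch, then repeat the PCA at equal depth. If both of its samples shift together with good QC, that's a donor effect that pairing handles. Use the RNA-seq to confirm activation and sample identity.

2. Call loops at 10 kb with Mustache or HiCCUPS on pooled resting and pooled activated maps, downsampled to equal depth. Take the union and merge calls within about 20 kb at both anchors.

3. Extract raw counts from each full library, summing a 3 by 3 pixel window per loop. Remove weak loops with filterByExpr, and move to 25 kb if counts are sparse. Balanced values don't suit a count model.

4. Normalize within distance strata and supply the results as offsets, because activation can shift the whole decay curve. Check that fold changes show no trend with distance or abundance.

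5. Fit ~ donor + condition with glmQLFit and robust = TRUE, test with glmQLFTest, and report effect sizes at 5% FDR. Plot each donor's fold changes, and check that directions hold without the unusual donor. Exclude it only for a technical failure.

6. Compare hits with their local background, since a compartment or domain change can lift a loop along with its surroundings. Then ask whether genes at gained anchors are upregulated more than expression matched genes at stable loops.

Three pairs leave only two residual degrees of freedom, so expect to detect mainly large, consistent changes. If little passes, compare aggregate loop strength per donor over independently defined sets, such as loops at induced genes. For changes beyond called loops, diffHic or multiHiCcompare is a better fit, at the cost of many more tests.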